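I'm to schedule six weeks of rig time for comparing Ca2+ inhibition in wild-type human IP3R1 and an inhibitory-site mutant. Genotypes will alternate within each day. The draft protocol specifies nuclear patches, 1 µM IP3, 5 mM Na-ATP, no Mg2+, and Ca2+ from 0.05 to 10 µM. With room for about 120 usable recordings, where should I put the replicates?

Day-to-day drift is the obvious worry, but alternating genotypes takes care of it. What bothers me is that every recording would have a second regulator at full strength. That can abolish the very difference being sought, and replication can't recover a difference that the conditions have removed.

Here it's free ATP, so I could spend six weeks measuring a misleading match very precisely. At 5 mM, this kind of mutant can shut down normally, and a different IP3 dose won't help. Its defect appears at 100 µM ATP, near the EC50, and above 10 µM Ca2+, where the draft stops.

I'll first prepare buffered solutions for both ATP levels and measure their free Ca2+. About 70 recordings go to 100 µM ATP, adding 30, 100 and 300 µM Ca2+ and favouring the wild-type falling limb. Another 30 go to 5 mM ATP, and the last 20 to confirming any difference at 10 µM IP3.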